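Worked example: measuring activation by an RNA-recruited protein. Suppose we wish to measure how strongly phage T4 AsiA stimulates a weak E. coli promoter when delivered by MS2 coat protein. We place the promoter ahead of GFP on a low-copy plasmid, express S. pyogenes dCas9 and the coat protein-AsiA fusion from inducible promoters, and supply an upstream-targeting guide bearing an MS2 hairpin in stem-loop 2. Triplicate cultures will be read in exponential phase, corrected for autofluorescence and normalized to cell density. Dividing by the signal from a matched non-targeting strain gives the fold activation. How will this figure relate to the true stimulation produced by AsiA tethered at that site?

The measured ratio should be a good estimate of the stimulation produced by AsiA tethered at that site, under these induction conditions.

We might wonder whether the added hairpin spoils the guide, leaving dCas9 unbound and making activation look too small. For that to happen, it would have to disturb spacer pairing or the scaffold contacts that dCas9 needs. The tip of stem-loop 2, however, projects out of the protein and tolerates extensions, which is why it is a standard place for an MS2 hairpin. The hairpin also folds as a compact, self-contained unit, so targeting should be preserved.

The remaining steps isolate the effect of recruitment. Both strains express dCas9 and the AsiA fusion, so their burden and any effects of free AsiA are shared. Subtracting autofluorescence keeps background from compressing the ratio, and normalizing to density accounts for cell number. Thus, if the corrected signals were 1,500 units with the targeting guide and 300 with the non-targeting guide, we would report fivefold activation, with uncertainty calculated from the triplicates.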